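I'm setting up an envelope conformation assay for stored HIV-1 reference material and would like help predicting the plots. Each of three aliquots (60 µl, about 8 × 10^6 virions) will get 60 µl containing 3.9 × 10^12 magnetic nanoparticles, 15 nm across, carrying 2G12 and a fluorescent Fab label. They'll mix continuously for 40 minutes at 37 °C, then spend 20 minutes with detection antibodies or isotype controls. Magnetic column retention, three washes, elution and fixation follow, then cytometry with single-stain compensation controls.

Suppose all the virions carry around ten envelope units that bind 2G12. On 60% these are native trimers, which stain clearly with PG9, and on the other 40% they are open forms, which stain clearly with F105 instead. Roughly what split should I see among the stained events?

My first question is whether one round of capture could give me an unrepresentative sample. There are about 500,000 nanoparticles per virion, or 50,000 per envelope unit, at a concentration of roughly 50 nM. They won't be depleted, and 40 minutes with around ten binding sites per virion should give most virions several particles. Some will still be lost on the column, but losses only change the split if they favour one type. To turn 60:40 into 50:50, I would need to recover open-form virions 1.5 times as efficiently as native ones. Both carry the same number of units that bind 2G12, whose outer-domain glycan epitope is exposed in either conformation, so I see no reason for a bias that large.

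Next I wonder whether handling could change what the detection antibodies see. PG9 binds the trimer apex and F105 the CD4-binding region, both distinct from the 2G12 site. A bound nanoparticle might dim staining through crowding, but it would have to push one clearly stained population below threshold to alter the counts. Nor does 2G12 open trimers as CD4 does, and thermal decay at 37 °C generally takes hours, so I expect little conversion during this incubation.

Finally, clumps or two virions crossing the laser together could produce double positives. The large nanoparticle excess favours coating over bridging, and diluting the eluate reduces coincidence. A modest number of pairs would draw from both populations and barely move their ratio.

I would therefore expect roughly 60% PG9-positive, F105-negative events and 40% F105-positive, PG9-negative events. After gating on the nanoparticle label, the compensated plot should show two separate single-positive populations, with few double positives and the isotype controls near background.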